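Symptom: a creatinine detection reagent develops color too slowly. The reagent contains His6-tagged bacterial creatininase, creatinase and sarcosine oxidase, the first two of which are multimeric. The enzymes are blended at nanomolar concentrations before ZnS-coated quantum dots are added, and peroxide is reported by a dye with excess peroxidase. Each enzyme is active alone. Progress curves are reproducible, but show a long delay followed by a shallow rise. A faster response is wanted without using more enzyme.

Such curves arise as creatine and sarcosine accumulate enough to drive the later reactions. Tagged multimers link dots into clusters that can pass these intermediates along locally. Because they stick quickly and firmly, their arrangement is probably set during mixing. Blending generally gives less flux than loading in reaction order, and backward loading gives less again.

Remedy: rebuild the reagent, concentrating on the first two steps.

1. To dots in buffer, add creatininase, then creatinase, then oxidase. Mix gently and allow 10 minutes after each.
2. Build another batch in the same order, but supply one-third of the dots ahead of each enzyme, spacing all additions by 10 minutes. Unoccupied surface presumably recruits more protein and can raise flux further.
3. Include blended and dot-free controls with identical enzyme concentrations. Give everything the same final incubation, add creatinine and detection reagents, and read triplicates unshaken. Keep the fastest. Success elsewhere has been uneven, so this check is necessary.
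4. Titrate dots at constant enzyme, watching for precipitation. Choose enzyme ratios by simulation, using kinetic constants measured on the dots.
5. Extend each curve's straight portion to the time axis to find the lag. Without channeling, expect τ = Σ Km,j/(Vj − v0). Here v0 is the creatininase rate, and Km,j and Vj are each later enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0. Channeling should shorten the lag.
6. Confirm that flux resists a free enzyme competing for an intermediate, and falls when enzymes are loaded on separate dots and pooled just before reading.

Gains are likeliest early in the reaction and at low nanomolar enzyme levels. If a step has little driving force and its substrate stays far below Km, clustering may fail there. That requires splitting the cascade and feeding purified, concentrated intermediate to separate clusters, which may be impractical for a sensor.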